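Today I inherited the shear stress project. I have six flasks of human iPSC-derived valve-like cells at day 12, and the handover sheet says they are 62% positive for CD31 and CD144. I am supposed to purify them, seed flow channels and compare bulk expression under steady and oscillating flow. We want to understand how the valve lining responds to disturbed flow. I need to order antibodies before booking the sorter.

Ordinarily I would take every CD31+ CD144+ cell, but that would seed my channels with vascular endothelium too, and I would be crediting its flow response to valve cells.

I need one marker to keep and one to reject. NPR3 is tempting, but it marks chamber endocardium and misses valve endothelium. LEPR covers both, while CLDN5 picks out vascular cells. So I will gate live singlets, then CD144+, then LEPR+ CLDN5−, using fluorescence-minus-one tubes to draw the lines. The CLDN5+ cells can have their own channels as a comparator.

The antibody order matters most today. Both new antibodies must bind outside the cell, and I must see CLDN5 staining on unfixed vascular cells before trusting a negative. If LEPR is dim, I can take CD144+ CLDN5− cells and confirm LEPR enrichment afterwards.

This sort has little track record, so one flask goes to a pilot. By qPCR I want CDH5 in both fractions, LEPR and ADGRG6 higher in mine, and CLDN5 and A2M higher in the comparator. Chamber cells may remain, so my labels will say "endocardial-enriched".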